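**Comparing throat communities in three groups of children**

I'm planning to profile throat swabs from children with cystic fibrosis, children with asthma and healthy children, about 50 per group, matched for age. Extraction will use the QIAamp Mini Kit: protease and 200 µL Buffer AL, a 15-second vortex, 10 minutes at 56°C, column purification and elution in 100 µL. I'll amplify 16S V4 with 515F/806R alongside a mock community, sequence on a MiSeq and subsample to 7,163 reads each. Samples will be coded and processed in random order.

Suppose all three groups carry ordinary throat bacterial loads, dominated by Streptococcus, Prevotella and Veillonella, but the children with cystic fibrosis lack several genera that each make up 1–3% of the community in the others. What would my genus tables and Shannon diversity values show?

If this study gave a wrong answer despite a perfect mock community, I would look first at lysis, which a mock added at the PCR stage cannot check. Protease and Buffer AL without bead beating or lysozyme recover tough Gram-positive cells less efficiently, so Streptococcus, Rothia and Actinomyces may be under-represented relative to Prevotella and Veillonella. Could that hide your difference? At 7,163 reads, a genus at 1–3% should give about 70–215 reads. Even tenfold under-recovery leaves roughly 7–20, and it would take something nearer a hundredfold to erase it. That is unlikely across several genera. The bias applies to all three groups, so it could change the size of the contrast, but should preserve its direction.

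The other thing a concentrated mock could miss is bacterial DNA in the kit or PCR reagents, which might add false genera and fill in the lost diversity. To do that, it would have to supply several percent of the reads. With ordinary throat loads, sample DNA should outweigh it by orders of magnitude, and similar loads and random processing give it no reason to favour one group. An extraction blank would identify the few stray reads.

You should therefore see the difference you describe. All three tables will be dominated by Streptococcus, Prevotella and Veillonella, in proportions somewhat shaped by extraction. The affected genera will have zero or near-zero counts in cystic fibrosis and typically tens to a couple of hundred reads in the other children. Shannon diversity will be modestly lower in cystic fibrosis, with the asthma and healthy groups similar. As a rough guide, losing five genera at 2% each would take a natural-log index of 2.3 down to about 2.0, with overlap between individual children.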